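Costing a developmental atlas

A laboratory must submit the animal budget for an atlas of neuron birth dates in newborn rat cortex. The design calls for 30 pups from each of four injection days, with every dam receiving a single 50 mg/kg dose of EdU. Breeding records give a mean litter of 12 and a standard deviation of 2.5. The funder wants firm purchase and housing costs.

Such budgets are commonly built on the colony mean, which describes untreated pregnancies. EdU above roughly 25 mg/kg can reduce live births through delayed damage to dividing cells, so the money may run out before the atlas is complete.

The best remedy is to write 25 mg/kg into the protocol. Doses from 10 to 25 mg/kg label neurons well while largely preserving litters.

Then cost the smallest number of dams per day, n, that satisfies nLr − 1.645s√n ≥ N. Here L is the untreated mean, r the fraction retained, s the standard deviation and N the pups required. With r near one, four dams per day give about 95% assurance for each day, making 16 to purchase and house. If a higher dose hypothetically halved litters, the total would be 28. Late injection days should not be assumed to escape such losses.

Because the size of any loss is poorly established, spending should be phased. Check labeling and live births in the first group, counting failed litters as zero. Small litters with strong signal call for a dose nearer 10 mg/kg before further purchases.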